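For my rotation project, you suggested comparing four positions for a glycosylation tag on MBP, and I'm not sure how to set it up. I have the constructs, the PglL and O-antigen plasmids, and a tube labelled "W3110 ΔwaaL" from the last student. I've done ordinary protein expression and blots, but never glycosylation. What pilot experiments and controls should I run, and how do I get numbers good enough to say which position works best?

Get one construct working before comparing all four. Streak out the strain and confirm the waaL deletion by PCR, since the ligase would compete with PglL for glycan. Check that the plasmids have compatible origins and markers, and that each MBP has a periplasmic signal peptide and a His tag. W3110 makes its own MBP and cannot drive T7 promoters.

Pilot a terminal tag in 10 mL LB with antibiotics. Induce at OD600 0.6, typically with 0.1 mM IPTG or 0.2% arabinose as the promoters require, and sample after 4 hours and overnight at 30 °C. Include controls lacking PglL, lacking O-antigen, and with the acceptor serine changed to alanine, plus a known working acceptor if available. Expect an anti-His ladder above MBP that disappears in the negatives. Confirm it with glycan antibody after nickel purification, because lipid-linked glycan also reacts.

If little carrier is glycosylated, consider the host before tuning induction. W3110 makes no O-antigen, but its leftover O-antigen genes can suppress PglL glycosylation with some glycans. Confirm that your glycan is made, then try deleting wbbH through wbbL, unless your pathway needs them, and compare both hosts under identical conditions.

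Then grow all four side by side in one host on three separate days from independent colonies. Load OD-matched periplasmic extracts and use fluorescent detection, with a dilution series to establish linearity. Divide ladder signal by ladder plus unmodified MBP, and also report ladder signal per culture volume, since a high percentage can hide poor expression.

Plot every replicate and use ANOVA with day as a block. Long chains transfer poorly, so treat percentages as relative, and settle close results by purified conjugate yield.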